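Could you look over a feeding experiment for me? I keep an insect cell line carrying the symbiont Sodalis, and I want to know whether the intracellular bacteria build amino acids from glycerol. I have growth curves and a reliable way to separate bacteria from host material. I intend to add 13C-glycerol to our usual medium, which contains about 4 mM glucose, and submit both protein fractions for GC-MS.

A tracer reaches intracellular bacteria only through their host. In Listeria-infected J774A.1 macrophages, just 2.5 mM glucose can prevent glycerol from labelling either partner, although cultures look healthy. That may not carry over to insect cells, so run a pilot.

Grow your cells normally, wash them, and supply 20 mM [U-13C3]glycerol with and without glucose. Start with about six hours to limit starvation, comparing viability and bacterial counts. If label appears only without glucose, adopt that brief withdrawal. If neither fraction labels, suspect delivery and leave the symbiont's glycerol use undecided.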